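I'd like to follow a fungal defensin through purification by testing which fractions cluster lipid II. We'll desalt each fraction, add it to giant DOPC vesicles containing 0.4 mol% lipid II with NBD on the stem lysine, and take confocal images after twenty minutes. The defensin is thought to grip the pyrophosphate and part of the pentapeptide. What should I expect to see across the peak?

Your assay asks a dye-bearing lipid to stand in for the natural one, with the dye on a part that gets gripped. Anything attached near a contact surface can hinder assembly while leaving its carrier looking healthy. In yeast, tags on two arginine-making proteins are harmless separately but together can stop growth without arginine, possibly because each weakens the same enzyme assembly.

Here the attachment is NBD and the surface is the pentapeptide. You could see bright, smooth vesicle rims right across the peak, and throw away your best fractions.

Lysine labelling can completely hide clustering by a ligand that engages the stem, even when that side chain seems unused. The dye probably interferes with binding or subsequent assembly. This is known for only one defensin, so yours may escape, but you couldn't trust a blank.

Put the dye at the far end of the undecaprenyl tail instead, by clicking NBD-alkyne onto omega-azido lipid II, and keep it at 0.4 mol%. If your defensin clusters the lipid, active fractions should then give patches absent from untreated vesicles. Before discarding anything, check the peak by atomic force microscopy on bilayers with and without 1 mol% unlabelled lipid II.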